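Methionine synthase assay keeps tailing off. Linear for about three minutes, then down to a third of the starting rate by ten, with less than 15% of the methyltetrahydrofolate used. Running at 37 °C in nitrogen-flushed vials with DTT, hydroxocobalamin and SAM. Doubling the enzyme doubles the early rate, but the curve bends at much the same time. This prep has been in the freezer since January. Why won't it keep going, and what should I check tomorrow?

My best bet is oxidative inactivation during turnover, with reactivation failing to keep up. The enzyme's cob(I)alamin intermediate is occasionally oxidised to inactive cob(II)alamin, and nitrogen flushing often leaves enough oxygen for that. DTT and hydroxocobalamin also generate peroxide when oxygen is present. A bend at the same time with twice the enzyme argues against substrate depletion or product inhibition, and freezer damage would more usually lower the initial rate.

Tomorrow, assemble the assay in a glovebox, or use thoroughly argon-sparged buffers, butyl stoppers and gastight syringes. Use fresh reagents, typically 25 mM DTT, 50 µM hydroxocobalamin and 20 to 100 µM SAM. SAM degrades in storage and is essential for reactivation, so take a new aliquot kept acidic and frozen. Preincubate for five minutes, start with methyltetrahydrofolate, and run your usual setup alongside.

The next candidate is instability at 37 °C. Hold the enzyme in assay buffer for ten minutes at that temperature before starting, with a control held on ice. If warming alone lowers the initial rate, add 0.1 to 0.5 mg/mL BSA and try 25 to 30 °C. Third is homocysteine running short through oxidation or incomplete thiolactone hydrolysis. That fits the timing less well, but check the stock with Ellman's reagent before adding DTT, and use 0.5 to 1 mM.

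The quickest way to separate these is to spike parallel vials at ten minutes with fresh SAM plus reductant, homocysteine, or enzyme, all anaerobically. Recovery with the first points to reactivation, and with the second to substrate. If only new enzyme works, the original has been irreversibly damaged. If nothing does, check whether your tetrahydrofolate product is oxidising before detection by carrying a standard through the incubation.

If reactivation remains limiting, try titanium(III) citrate with methyl viologen, or the physiological reducing system. I would only make a new prep if those fail. Meanwhile, rates from the first two to three minutes are usable, since they scale with enzyme.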